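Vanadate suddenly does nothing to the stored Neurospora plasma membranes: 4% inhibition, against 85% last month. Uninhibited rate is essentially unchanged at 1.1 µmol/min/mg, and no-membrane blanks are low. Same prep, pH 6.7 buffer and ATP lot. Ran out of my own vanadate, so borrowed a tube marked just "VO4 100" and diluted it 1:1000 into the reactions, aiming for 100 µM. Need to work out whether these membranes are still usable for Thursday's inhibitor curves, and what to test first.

I suspect the borrowed vanadate, and your membranes are probably fine, since their rate is unchanged. If "100" means 100 µM, you added only 100 nM, which would barely inhibit.

1. Ask the owner for the concentration, age and preparation method. Yellow or orange colour suggests decavanadate, though colourless doesn't confirm strength.
2. Make fresh 100 mM sodium orthovanadate. Adjust to pH 10, boil until colourless, cool and readjust, repeating until stable. Freeze aliquots.
3. Compare 0, 1, 10 and 100 µM fresh vanadate with the borrowed stock at 1:1000, including matched blanks.

If fresh stock restores about 85% inhibition, go ahead on Thursday. If it also fails, try another membrane aliquot with fresh buffer, and check for contaminating activity using 5 mM azide (mitochondrial ATPase) and 0.2 mM molybdate (phosphatases).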